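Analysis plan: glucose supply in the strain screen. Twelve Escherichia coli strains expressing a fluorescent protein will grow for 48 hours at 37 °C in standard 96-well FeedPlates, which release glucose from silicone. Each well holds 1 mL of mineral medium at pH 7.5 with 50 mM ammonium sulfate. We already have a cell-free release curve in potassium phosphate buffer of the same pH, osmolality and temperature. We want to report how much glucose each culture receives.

The feed will be estimated from a new calibration in the complete medium, because the buffer curve would overstate it about twofold. Ammonium roughly halves measurable glucose delivery from this matrix, levelling off above about 20 mM, and our medium contains 100 mM. Ammonia may react with glucose inside the silicone. Whether cells can use the products is unknown, so we will report assayable glucose.

We will incubate cell-free medium under screening conditions and assay three separate wells at each of 4, 8, 24, 32 and 48 hours, weighing to correct for evaporation. We will fit m = v × t + m0, where m is glucose mass, v is rate, t is time and m0 captures the initial burst. Points above about 13 mg will be excluded because release saturates there.

The fit will be checked against additional wells withheld from fitting, allowing about 10% variation between wells. In the cultures, near-zero residual glucose and a low oxygen transfer plateau after the batch phase will confirm limitation. Changing the medium or silicone formulation will require a fresh calibration.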